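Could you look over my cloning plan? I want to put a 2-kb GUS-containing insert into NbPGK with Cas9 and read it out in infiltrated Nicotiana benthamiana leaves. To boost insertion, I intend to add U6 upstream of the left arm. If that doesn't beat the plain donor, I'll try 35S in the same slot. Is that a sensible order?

Move U6 before you replace it. At NbPGK in infiltrated leaves, left-end U6 gives no detectable gain, but right-end U6 raises reporter signal about fourfold, even with a 2-kb insert. Your plan would abandon a working promoter for a class untested in this role.

Make three donors now: promoterless, U6 forward on the left, and U6 reversed on the right. Use one Cas9 and guide backbone, measure GUS two days after infiltration, and normalize to promoterless over three independent experiments. Expect the right-end donor to lead, and carry it forward in place of the 35S build.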